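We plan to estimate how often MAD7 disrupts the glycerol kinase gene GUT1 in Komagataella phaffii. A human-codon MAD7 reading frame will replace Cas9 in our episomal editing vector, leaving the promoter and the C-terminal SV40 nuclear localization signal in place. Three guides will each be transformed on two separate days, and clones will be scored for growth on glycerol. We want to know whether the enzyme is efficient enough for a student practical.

The construct will be amended before data collection, with one C-terminal localization signal from the yeast's Set7 protein replacing SV40. Human-codon MAD7 with SV40 disrupts GUT1 in only a few percent of transformants on average, whereas the Set7 version disrupts it in more than half. The original design would therefore lead us to reject a usable enzyme.

All three targets will adjoin TTTN motifs, since CTTN sites barely work in this gene. About 40 clones per transformation will be grown in rich medium and stamped onto buffered minimal agar with 1% glycerol. The endpoint is the number growing poorly after 48 hours at 28 °C, divided by the number stamped.

We will report each guide and day separately. Some TTTN guides fail outright, and pooling would obscure a good one. Low editing throughout, or scarce colonies, will trigger a Cas9 control and a trial of another MAD7 coding sequence with each signal.

Suitability for the practical will be judged on the Set7 construct with its best guide.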